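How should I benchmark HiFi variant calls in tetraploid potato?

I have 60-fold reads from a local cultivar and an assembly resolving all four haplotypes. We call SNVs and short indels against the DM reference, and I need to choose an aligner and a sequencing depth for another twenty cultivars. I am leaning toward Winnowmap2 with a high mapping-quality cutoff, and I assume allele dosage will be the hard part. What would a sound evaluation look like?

Your larger problem may be cultivar sequence that DM does not contain. Its reads have nowhere correct to go, so they pile onto similar repeats, even at mapping quality 60. A mask limits where you score, but cannot keep those reads out. The resulting false calls can outweigh the cost of tetraploidy.

Begin with minimap2. Despite their parity in humans, expect Winnowmap2 to have lower small-variant F1 in a divergent plant. The evidence is narrow, and truth sets built with minimap2 may favor it, so run both.

1. Align each haplotype to DM with minimap2's asm20 preset (asm5 suits closer genomes). Take truth variants from regions that are one-to-one in all four. For a diploid, you would also check variants against read k-mers, aiming for over 99% support.
2. Run GATK HaplotypeCaller with ploidy 4. Drop calls whose quality by depth is below 2, raising that to 5 for single-base indels. Avoid diploid-trained DeepVariant, which can miss over half of single-copy alleles.
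3. For each aligner at several depths, report precision P, recall R and F1 = 2PR/(P+R). Separate SNVs from indels, and allele detection from dosage-correct genotyping.
4. Inspect the errors. Correct alleles with wrong genotypes indicate dosage uncertainty. Scattered single-copy indels that multiply with depth suggest sequencing artifacts. Clustered false SNVs despite high recall suggest mismapping.
5. Test that last explanation directly. Simulate about 10-fold and 30-fold reads from your assembly, keep those with more than half their bases originating in one-to-one regions, and run both filtered and unfiltered sets through the pipeline. If mismapping is responsible, filtering restores precision and removes its decline with depth, though recall may suffer.
6. If so, try a closer reference, stricter masks or a pangenome with similar haplotypes. These remedies are unproven here, so benchmark again before paying for more coverage.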